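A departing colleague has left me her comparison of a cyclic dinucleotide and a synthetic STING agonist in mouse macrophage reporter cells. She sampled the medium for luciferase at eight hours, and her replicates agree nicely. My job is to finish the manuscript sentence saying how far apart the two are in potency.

Eight hours might shortchange whichever agonist starts slowly. Its curve could slide left overnight, perhaps by orders of magnitude, while the other barely budges. I have no evidence yet for these two.

So I'll repeat the whole concentration range, with extra low doses, at 8, 12 and 24 hours, and plot log[EC50(dinucleotide)/EC50(synthetic)] against time. Alongside, I'll blot early STING phosphorylation using each one's eight-hour EC80 to compare their starts. Until then, the sentence must say "at eight hours" and warn that longer exposure could give a very different gap.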